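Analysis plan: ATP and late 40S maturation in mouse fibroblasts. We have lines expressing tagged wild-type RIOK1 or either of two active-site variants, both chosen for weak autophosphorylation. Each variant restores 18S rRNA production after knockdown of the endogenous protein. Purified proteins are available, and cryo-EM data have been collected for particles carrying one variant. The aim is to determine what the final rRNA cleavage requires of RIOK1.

Rescue will be taken to indicate only that repeated turnover appears unnecessary. Either variant could cleave one ATP and retain the products, which neither autophosphorylation nor phosphate release would reliably reveal.

Nucleotide state will therefore be assessed before either is called inactive. We will fit the map with ATP and, separately, with ADP plus phospho-aspartate. A better fit for products will support cleavage without establishing its rate. Both variants will also undergo single-turnover assays on particles with alpha-labelled ATP, using a denaturing quench to recover bound ADP.

To test the requirement for hydrolysis, uncleaved particles from RPS26-depleted cells will receive each protein with buffer, 1 mM ATP or 1 mM AMP-PNP for one hour, with and without restored RPS26. Following oligonucleotide-directed RNase H digestion and denaturing electrophoresis, mature/(mature + precursor) will be compared with buffer. Stimulation by AMP-PNP will favour binding as sufficient. Its absence will be reported as unresolved because analogues are imperfect.

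RIOK1 remaining on mature particles will be normalised to a core ribosomal protein, with excess over wild type suggesting defective release.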